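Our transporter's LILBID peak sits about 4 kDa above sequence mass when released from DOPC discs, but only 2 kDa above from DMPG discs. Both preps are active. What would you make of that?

I'd read that as retained lipid. DOPC is about 786 Da and DMPG about 667 Da, so your shifts correspond to roughly five and three lipids, respectively. That's a modest difference, so repeat it before relying on it. The direction is plausible, since scaffold proteins shed DMPG more readily in LILBID than either DOPC or DOPG, though a transporter may behave differently. With both preps active, there's no reason to suspect damaged protein.

I wouldn't infer specific binding sites or a preference for PC, because you've changed both headgroup and chains, and the number surviving release depends on laser energy. If the headgroup matters to you, compare DOPC with DOPG.

To check, run both preps on the same day in the same buffer at three or four laser energies. Lipid adducts should diminish as the energy rises, moving both peaks towards sequence mass. Compare the low-mass edges as well as the maxima, since the edge is closest to bare protein, and look for a ladder at the lipid spacing.

If both stall at the same offset, recheck the expected mass for tags or an uncleaved signal peptide, then get a denaturing intact mass. That will separate a covalent addition from tightly held lipid. For routine mass or oligomer assignments, I'd use the DMPG discs and report the excess as consistent with about three bound lipids.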